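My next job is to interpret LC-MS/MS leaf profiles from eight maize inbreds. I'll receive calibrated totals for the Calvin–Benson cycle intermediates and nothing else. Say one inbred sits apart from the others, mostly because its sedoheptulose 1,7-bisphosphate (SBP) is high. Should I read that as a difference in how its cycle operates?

I couldn't say that yet. Much of the SBP measured in maize leaves can stay unlabelled in ¹³CO₂, so even accurate totals can overstate what photosynthesis is using. I'll run the analysis with and without SBP. If the inbred stands apart both times, I can rely on that separation.

If it rejoins the others, my interpretation hangs on SBP. I'd need ¹³CO₂ feeding of these same inbreds to see how much SBP labels compared with its neighbours. I'll request that, and flag anything resting on SBP as unvalidated meanwhile.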